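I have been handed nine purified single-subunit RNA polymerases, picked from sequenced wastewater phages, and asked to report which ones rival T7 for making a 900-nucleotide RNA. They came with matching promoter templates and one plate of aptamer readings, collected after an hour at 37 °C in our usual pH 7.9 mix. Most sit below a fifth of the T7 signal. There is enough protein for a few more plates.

A list sorted from this plate could put my best enzyme near the bottom. Some phage polymerases peak sharply around pH 6.5, and T7's buffer can understate them about two- to sixfold. Even going down to 7.0 could miss most of that. The evidence is too narrow to say how often it happens, so I will test all nine.

I will run them and T7 at pH 6.5 in 40 mM MES and at 7.5 in HEPES, adding 6.0 and 8.0 if protein allows. Tris buffers poorly below 7. I must check pH at 37 °C with NTPs and magnesium present, and compare both buffers at one shared pH.

Because acidity affects the aptamer, I will dilute everything into the same neutral dye buffer before reading. Anything weak but active gets half-unit steps from 6 to 9 before I drop it.

My score will be each enzyme's best blank-subtracted signal divided by T7's best. For the leaders, I will make the 900-nucleotide RNA and rank by purified mass times the full-length fraction on a denaturing gel.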